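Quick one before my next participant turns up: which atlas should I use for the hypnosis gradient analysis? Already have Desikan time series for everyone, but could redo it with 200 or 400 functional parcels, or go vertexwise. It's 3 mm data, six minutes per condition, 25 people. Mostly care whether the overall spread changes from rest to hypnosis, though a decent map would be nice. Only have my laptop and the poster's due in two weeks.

Use the Schaefer 200 parcel atlas. It gives a decent map, suits six minutes of 3 mm data, and runs easily on a laptop. Desikan is too coarse and mixes functional areas, while vertexwise adds noise and work you don't need for overall spread.

Extract from your denoised images with Nilearn, then use BrainSpace, aligning everyone to one template built from both conditions. Choose your settings and spread measure beforehand (first gradient range is usual) and run a paired test. Check whether motion differs under hypnosis, since that alone can shift spread. The usual settings (normalised angle, sparsity 0.9) might miss a change, so also run and report a cosine kernel and, separately, sparsities 0.5 and 0.1.

Extract 400 parcels in the same pass for a robustness check and a finer map. Expect about a day's work.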